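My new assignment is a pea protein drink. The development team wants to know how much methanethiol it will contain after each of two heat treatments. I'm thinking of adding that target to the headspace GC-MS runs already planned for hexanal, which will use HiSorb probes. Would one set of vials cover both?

I can't assume so. With spiked mango purée, these steel-cored probes can leave hundreds of µg/kg of methanethiol unseen, yet a thin-film SPME sheet and one glass-jacketed PDMS stir bar measure roughly 5 µg/kg. My drink could differ, as results already do between labs. I'll challenge both samplers with methanethiol alone at 0, 10 and 100 µg/kg added to the drink, in triplicate, sampling the headspace for 150 minutes at 40 °C. Until the probes show recovery without extra polysulfides, methanethiol gets its own film-and-bar vials.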